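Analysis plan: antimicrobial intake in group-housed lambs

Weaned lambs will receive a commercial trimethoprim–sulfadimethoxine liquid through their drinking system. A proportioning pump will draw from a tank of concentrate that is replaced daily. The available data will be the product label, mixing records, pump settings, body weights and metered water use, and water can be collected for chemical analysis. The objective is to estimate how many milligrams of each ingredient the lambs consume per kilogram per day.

Each dose will rest on that drug's own concentration at the trough. With pumped concentrate, sulfadimethoxine can arrive close to target while most of the trimethoprim does not. Scaling one from the other by the label can then exaggerate trimethoprim intake more than tenfold. This is known for one liquid product in one system, using 2 g/L trimethoprim stock and a 4% pump, and will be checked for here. Precipitation is the probable cause, although binding to pipework or biofilm has not been excluded.

1. We will calculate each trough target as the intended stock concentration multiplied by the pump fraction.
2. We will sample several troughs before every renewal and 1, 4, 8 and 12 hours afterwards. Repeated sampling is needed because sulfadimethoxine delivery from the combination can itself be erratic.
3. Both drugs will be assayed in every sample and expressed as percentages of their targets, however uniform the stock appears. Any drug left unassayed will be reported as not determined.
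4. For each interval, we will multiply mean measured concentration in mg/L by litres drunk. The daily sum, divided by the total kilograms of lamb in the pen, gives the mean dose in mg/kg/day.
5. Sampling will continue after the course, since trimethoprim can persist in troughs for days.
6. Any change to the stock, product or lines will be followed by new assays, as none is an established cure.

These estimates will describe drug swallowed. Oral trimethoprim barely enters the circulation of weaned lambs, so improving delivery would probably not restore its effect. If it falls short, we will report the measured intake and propose sulfadimethoxine alone through a 10% pump for later courses, keeping trough checks to catch occasional large dips.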